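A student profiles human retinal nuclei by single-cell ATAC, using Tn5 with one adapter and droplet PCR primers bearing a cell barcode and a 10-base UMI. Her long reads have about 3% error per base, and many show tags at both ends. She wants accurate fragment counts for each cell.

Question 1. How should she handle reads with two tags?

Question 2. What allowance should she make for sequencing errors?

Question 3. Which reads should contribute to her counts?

Answer 1. She should reverse-complement one tag, compare the UMIs, and keep matching pairs as normal products. Independent priming predicts matches at 4^(−10), about one in a million, but she should expect a majority. A strand's complementary adapters probably pair, letting its untagged 3′ end copy its own barcode and UMI. That mechanism is inferred from read structure, and she should measure her own matching fraction.

Answer 2. True copies agree exactly with probability about (1−e)^(2L), here 0.97^20, or 54%. Demanding identity would miss nearly half of them. She should plot edit distances, repeat with UMIs shuffled within each cell, and choose a cutoff between the peaks that few shuffled pairs pass. Only UMIs within that cutoff may correct each other.

Answer 3. Matched, unmatched and single-barcode reads all contribute, apart from possible chimeras with irreconcilable cell barcodes. Dropping the matches could cost about half her data. She should deduplicate by cell barcode and insertion coordinates, because repeated priming may put several UMIs on one fragment's descendants.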